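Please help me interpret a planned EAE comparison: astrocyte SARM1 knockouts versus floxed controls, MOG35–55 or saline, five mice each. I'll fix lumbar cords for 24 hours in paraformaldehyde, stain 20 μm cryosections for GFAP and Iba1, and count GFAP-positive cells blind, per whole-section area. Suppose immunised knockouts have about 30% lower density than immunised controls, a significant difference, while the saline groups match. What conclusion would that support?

The count begins with astrocytes expressing enough GFAP to be recognised. GFAP outlines only part of each cell and misses many resting grey matter astrocytes, so cells can drop out of the count without disappearing. That could explain much of a 30% difference in apparent number. However, GFAP upregulation is itself a defining part of reactivity, so fewer detectable cells still indicates a weaker response. Matching saline groups argue against a baseline difference in labelling.

Fixation and sectioning come next. Paraformaldehyde can mask some epitope, and overlapping processes in 20 μm sections can merge cells. Identical handling should affect both genotypes similarly, and merging would mostly undercount the more reactive group, shrinking the difference.

Finally, the count is divided by area, which oedema can enlarge. Producing a 30% fall this way would require knockout sections about 43% larger, which is implausible at matched lumbar levels.

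Provided immunised controls rise above saline, the result supports reduced reactive astrogliosis in the knockout lumbar cord during EAE, measured as GFAP-positive cell density. It does not by itself show fewer astrocytes overall or less proliferation, nor whether the effect is direct or follows from milder inflammation, which the Iba1 staining will help put in context.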